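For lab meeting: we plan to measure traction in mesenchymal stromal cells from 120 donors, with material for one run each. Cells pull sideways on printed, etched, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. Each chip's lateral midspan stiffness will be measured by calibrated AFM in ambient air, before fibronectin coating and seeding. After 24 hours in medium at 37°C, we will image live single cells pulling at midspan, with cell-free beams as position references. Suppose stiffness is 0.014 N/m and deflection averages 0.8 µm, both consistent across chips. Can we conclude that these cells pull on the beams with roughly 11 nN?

Multiplying 0.014 N/m by 0.8 µm gives 11.2 nN, provided the beam is linear and has the same stiffness under the cell as under the AFM. Calibration matches the direction and position of loading, and reference beams remove drift. Whether stiffness survives the move into warm medium depends on where it comes from.

For a double-clamped beam, bending stiffness is 192EI/L³. Here the lateral second moment of area is about 0.066 µm⁴. Taking a recalled IP-PDMS modulus of roughly 15 MPa gives 0.00055 N/m, some 25 times below the measurement. Either processing has greatly stiffened the material, or the beam behaves mainly as a taut string, plausibly because it shrank between its anchors during fabrication.

For a string, stiffness is about 4T/L, implying a tension near 0.25 µN and a built-in strain of only about 1%. The cell's deflection adds roughly 0.03% strain, so nonlinearity would be minor. The environment matters much more. With silicone-like thermal expansion, warming by 15°C on a rigid chip would release around 0.4% strain. Slight swelling, protein uptake or stress relaxation over 24 hours could release much of the rest. The same 0.8 µm deflection might then require only a few nanonewtons, or less than one if the tension vanished.

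Consistency across chips offers no protection, since all would change alike, and reference beams can lose tension while remaining straight. The tension estimate depends on the recalled modulus, but a much stiffer material would not rescue the calculation: in a bending-dominated beam, deflection exceeding the width brings appreciable nonlinear stretching.

The 11 nN figure therefore cannot yet be accepted, and it risks being a severalfold overestimate. Before any single-use donor material is committed, lateral force-deflection curves should be measured beyond 0.8 µm on coated, cell-free beams in medium at 37°C after 24 hours, and those curves used to convert deflection into force.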